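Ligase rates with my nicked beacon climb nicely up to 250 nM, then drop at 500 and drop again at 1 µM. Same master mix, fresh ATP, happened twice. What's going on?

My best bet is the readout. At a few hundred nM, a beacon's fluorescence can lag, for uncertain reasons, even though ligation is fine. Concentrated beacon can also absorb light (the inner filter effect). Check in this order:

1. Inspect the raw traces for a lag.
2. Run early, EDTA-quenched samples on a denaturing gel, using labelled, quencher-free substrate. Compare product amounts, not fractions ligated. Less product at 1 µM suggests real inhibition, from the DNA or its stock. Match salt and EDTA carryover across wells, or desalt the stock.
3. Spike equal amounts of free fluorophore into each beacon concentration without enzyme. If the added signal shrinks at high concentrations, correct each rate by that factor or shorten the light path, though a lag may remain. If lowering the gain restores it, the detector was saturating.

Fit substrate inhibition only if it persists on the gel. Otherwise, fit lag-free concentrations, roughly 10 to 225 nM, and report the exclusions. Reaching twice Km gives rough estimates; if Km approaches your cutoff, use gel time courses.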